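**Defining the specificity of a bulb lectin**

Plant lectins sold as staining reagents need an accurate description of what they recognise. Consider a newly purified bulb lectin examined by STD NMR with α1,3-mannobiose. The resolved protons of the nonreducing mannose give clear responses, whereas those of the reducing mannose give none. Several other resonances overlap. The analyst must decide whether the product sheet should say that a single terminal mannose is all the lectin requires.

Sufficiency is established by removing the neighbouring sugar and by changing its linkage. The spectrum alone falls short because saturation is observed at nonexchangeable protons. A residue held through its hydroxyl groups may appear uninvolved, even at the linkage position, yet contribute enough energy to make weak binding detectable. The frequency of this error has not been established, so each lectin needs its own test.

1. Prepare separate samples of α1,3-mannobiose, α1,6-mannobiose and methyl α-D-mannoside, each with 2 mM sugar and 50 µM protein.
2. Acquire all spectra at 288 K with 2 s saturation.
3. Compute STD = (Ioff − Ion)/Ioff, where Ioff is the reference intensity and Ion is the intensity with the protein saturated. Treat overlapped positions as undetermined.
4. Compare the three outcomes. Binding throughout supports the single-mannose description. Binding restricted to the original disaccharide indicates that the second residue and its linkage probably matter. An isolated failure of the isomer points to obstruction, and an isolated failure of the mannoside points to extra contacts compatible with both linkages.

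Verify the assignment by competition or calorimetry, since very tight binders may also lack STD signals. The product sheet should give the concentration at which any sugar showed no detectable binding.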